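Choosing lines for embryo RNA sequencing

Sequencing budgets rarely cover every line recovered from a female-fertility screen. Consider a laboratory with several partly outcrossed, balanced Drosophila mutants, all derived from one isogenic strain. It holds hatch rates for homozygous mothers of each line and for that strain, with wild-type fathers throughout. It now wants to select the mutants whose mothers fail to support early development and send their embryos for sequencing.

A shortlist based on these rates can discard real maternal mutants, because the progenitor may itself lose many eggs at the first division. Ranking against balancer heterozygotes alone can instead reward background defects. Measure both references before selecting. Where they diverge, score mitotic cycles in timed, DAPI-stained collections and identify the progenitor's arrest stage. Analyze all embryos, then repeat with that stage omitted from every genotype. Advance lines that still differ from both references once the references agree. Hold lines that fail only at the omitted stage for further outcrossing or transgenic rescue.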